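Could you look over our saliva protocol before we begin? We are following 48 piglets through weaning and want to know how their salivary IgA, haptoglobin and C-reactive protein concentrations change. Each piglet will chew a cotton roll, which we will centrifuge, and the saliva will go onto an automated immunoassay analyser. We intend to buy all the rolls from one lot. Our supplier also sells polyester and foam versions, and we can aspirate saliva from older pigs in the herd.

Settle the choice of roll for each protein before you buy. A single lot gives you uniformity, but absorbents hold back some proteins more than others. Cotton could give sound values for one marker while pushing another below the analyser's limit. I cannot predict which, so run this check.

Aspirate saliva from about twenty pigs, without any swab. Mix each sample and make four equal aliquots, each large enough to wet a roll as a piglet would. Add three to comparable amounts of cotton, polyester and foam, and leave the fourth without absorbent. Give all four the same tubes, waiting time and spin, then measure all three proteins in one calibrated run.

Express each concentration as a percentage of that pig's absorbent-free value. For each marker, select the material that stays nearest 100% at both low and high concentrations. Use one roll for the whole panel only if it passes for all three. Otherwise, offer separate rolls in a fixed order, confirm that each yields enough saliva, and freeze the fluids separately, labelled by marker. Repeat the check if you switch brands.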